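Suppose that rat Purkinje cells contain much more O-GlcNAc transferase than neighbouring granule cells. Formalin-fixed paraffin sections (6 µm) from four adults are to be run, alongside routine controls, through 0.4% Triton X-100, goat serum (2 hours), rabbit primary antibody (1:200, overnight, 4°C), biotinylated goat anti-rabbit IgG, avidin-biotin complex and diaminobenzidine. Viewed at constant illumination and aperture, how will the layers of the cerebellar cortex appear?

Diaminobenzidine deposits wherever peroxidase is active, so a misleading picture could arise from endogenous peroxidase, tissue biotin binding the avidin complex, or sticking of the secondary antibody. Biotin deserves thought because Purkinje cells are rich in mitochondria. To account for the pattern, however, this background would have to be strong and concentrated in those cells. Formalin and paraffin processing generally leave little accessible biotin without heat retrieval, residual peroxidase lies mostly in recognisable red cells, and goat serum suits the goat secondary. All three sources would also appear in a routine section lacking primary antibody, so they are unlikely to mislead unnoticed.

An error that survived a clean control would have to involve the primary antibody or the reading. Cross-reaction with another Purkinje protein would escape an omission control, as would selective masking of the epitope. Here, though, the enzyme difference is given, and concealing it would require much stronger masking in Purkinje cells or strong off-target staining of granule cells. Neighbouring cells share the same fixation and reagents, and nothing suggests either effect.

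Cell packing is the remaining concern. Crowded granule cell nuclei can make their layer look appreciably brown at low power even when each is weakly labelled. A 6 µm section is only about one granule cell thick, however, so there is little superposition, and a Purkinje soma fills the same depth. Packing should not cancel a large difference in concentration.

The Purkinje layer should therefore appear as a single row of large, dark brown cell bodies, with nuclear and cytoplasmic staining that may extend into proximal dendrites. The granular layer should be distinctly lighter, and the molecular layer pale to moderately stained, with scattered interneurons and some dendritic profiles. The control without primary should be nearly blank. At constant illumination and aperture, this contrast fairly indicates which cells contain more enzyme, although it does not give a fold difference.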